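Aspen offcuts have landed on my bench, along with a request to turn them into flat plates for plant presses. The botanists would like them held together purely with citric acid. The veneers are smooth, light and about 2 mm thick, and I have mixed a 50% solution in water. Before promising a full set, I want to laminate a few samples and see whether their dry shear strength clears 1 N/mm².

Most people would start by wetting both halves of each joint. With acid alone, that can make poplar split along its bond lines, so I will leave one half bare. The other receives 134 g/m² of solution and dries for six hours at 60 °C.

Keeping treated against untreated throughout, I will hot-press at 180 °C, starting with five minutes at 1.5 MPa, rising to 3.0 for ten, and easing through 1.5 and 0.5 for 2.5 minutes each. This guidance is qualitative and may not transfer to aspen, so I will shear-test double-coated samples alongside.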